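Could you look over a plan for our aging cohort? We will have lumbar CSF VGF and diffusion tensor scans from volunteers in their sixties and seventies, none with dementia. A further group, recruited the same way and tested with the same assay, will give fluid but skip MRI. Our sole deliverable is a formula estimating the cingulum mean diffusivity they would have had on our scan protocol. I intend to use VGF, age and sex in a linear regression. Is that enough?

Yes, that model suits the job. Extra work is needed when someone gives this kind of slope a biological meaning. In older people without dementia, associations between low synaptic proteins and high white matter diffusivity mostly weaken and lose significance once ventricular volume is included. A paper about synapses and white matter would therefore need estimates with and without it.

Your only goal is prediction, in similar people with the same assay and scan protocol. It is unsettled whether the ventricles matter through dilution and voxel contamination or through real neurodegeneration, but your formula is valid under either account. Whatever information VGF carries about measured diffusivity is useful to you.

1. In the scanned volunteers, fit MD = b0 + b1 × VGF + b2 × age + b3 × sex.
2. Estimate prediction error by cross-validation, and compare it with the error from age and sex alone.
3. Apply the formula to the unscanned group, giving a prediction interval for each person.

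Go ahead with your regression as planned, with no ventricular term.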